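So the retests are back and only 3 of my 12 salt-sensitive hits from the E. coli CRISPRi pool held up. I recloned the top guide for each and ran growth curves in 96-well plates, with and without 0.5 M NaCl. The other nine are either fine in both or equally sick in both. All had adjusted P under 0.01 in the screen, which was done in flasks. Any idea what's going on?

Most likely, many of the nine were never salt specific. Guides that are equally sick in both conditions can score as hits if the screen's arms went through different numbers of doublings, or if salt was compared only with the starting pool. Dividing by doublings may not fix the mismatch, because a guide that plateaus in both arms then looks costlier in the shorter one. Replicates share that bias, so a small P value doesn't protect you.

Plot every guide's log2 fold change in salt against no salt, fit a LOESS curve, and favor genes with several guides clearly below it. If unequal doublings bend the curve, you can estimate each strain's doublings, align them across induced samples with limma's cyclic LOESS, and convert back to counts before testing the interaction. This can erase real global salt effects, so still retest hits.

Those that look fine in both may have defects too small for a growth curve. A 5% disadvantage compounds to a twofold loss over 20 generations, whereas a plate gives you perhaps six, with different aeration and little time for knockdown. Pregrow with inducer, if your system uses one, and dilute into fresh medium for a second round.

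The other candidate is the guide itself, because picking the top one selects for noise and off-target effects. If its sibling guides did nothing in the screen, drop that gene. If they agreed, sequence your clone and check knockdown by qPCR.

The deciding experiment is to compete two guides per gene against a marked nontargeting strain in flasks, with and without salt, using the screen's medium and equal generations in both arms. Include one confirmed hit as a positive control. For the very sick strains, try weaker induction, since severe knockdown can mask salt sensitivity.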